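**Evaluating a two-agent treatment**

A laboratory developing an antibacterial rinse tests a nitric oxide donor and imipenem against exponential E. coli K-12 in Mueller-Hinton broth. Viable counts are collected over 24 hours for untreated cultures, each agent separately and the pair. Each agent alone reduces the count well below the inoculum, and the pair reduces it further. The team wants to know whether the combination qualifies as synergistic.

A standard time-kill analysis is appropriate. Convert the counts to log10 CFU per mL and plot them against time. At the endpoint chosen in advance, usually 24 hours, subtract the combination's value from that of the more active single agent. A difference of at least 2 is the conventional criterion for synergy. Confirm it in independent cultures, prevent drug carryover onto the plates, and treat counts below the detection limit as bounds.

Rich broth does cause trouble in a closely related experiment, which asks whether a nonlethal dose of nitric oxide protects enteric bacteria from a β-lactam. Well-fed cells apparently preserve enough proton motive force for the drug to go on killing. A lack of protection must then be checked in minimal glucose medium, alongside an uncoupler control and a membrane potential assay.

Here the donor kills by itself. That places the experiment outside the nonlethal range in which broth conceals transient tolerance, and in a range where the two agents can reinforce each other. The team should proceed with its analysis and state the concentrations and broth used.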